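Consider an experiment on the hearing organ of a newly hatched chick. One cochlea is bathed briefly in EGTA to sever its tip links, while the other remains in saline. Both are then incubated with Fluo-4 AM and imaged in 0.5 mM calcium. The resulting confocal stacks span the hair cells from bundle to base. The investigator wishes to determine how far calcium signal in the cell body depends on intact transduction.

The measurement belongs in the lower half of the cell. Although the upper soma is brighter and nearer the channels, its punctate fluorescence persists when transduction stops. The dye there appears to be trapped in mitochondria and vesicles, an inference from its appearance and unresponsiveness. Brief loading at room temperature lessens this without abolishing it.

If a fraction f of control fluorescence is trapped and the true cytosolic ratio is r, the observed ratio is f + (1 − f)r. Thus, with half the signal trapped, a 50% decrease appears to be 25%.

Reslice unsaturated stacks along the cell axis and plot intensity profiles in both groups to locate the puncta. Draw a box from the midpoint of the soma to just inside the basal pole, starting lower in all groups if puncta intrude. Omit extruding cells and those with splayed bundles, then divide each box's mean intensity by the control average.

Expect fluorescence to fall by about half. The base probably responds because channel closure hyperpolarizes the cell and shuts voltage-gated calcium channels.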